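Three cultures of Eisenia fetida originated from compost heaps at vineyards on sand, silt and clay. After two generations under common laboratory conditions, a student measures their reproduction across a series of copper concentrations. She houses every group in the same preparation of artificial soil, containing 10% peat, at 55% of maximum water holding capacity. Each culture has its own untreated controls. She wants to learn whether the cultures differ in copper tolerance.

Question 1. When can setting moisture as a percentage of capacity spoil an earthworm comparison?

Answer. It can do so when the test substrates include natural soils, especially fine ones. Their small pores retain water strongly, so they may need about 65–80% of capacity to offer the availability that artificial soil provides at 55%. Soils should then be matched at a suction near pF 1.6.

Question 2. Does this student need to make that adjustment?

Answer. She does not. Sand, silt and clay belong to the history of her cultures, while the animals being tested all occupy one artificial substrate. Its moisture is suitable and is the same for every group. She should keep 55% and maintain it by routine weighing and watering.

Question 3. How should she assess tolerance?

Answer. Once the controls pass the normal validity checks, she should fit a concentration–response curve for each culture, allowing each its own baseline reproduction. She can then compare EC50 values through their ratios and confidence intervals. A reliably higher EC50 indicates greater copper tolerance under these conditions.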